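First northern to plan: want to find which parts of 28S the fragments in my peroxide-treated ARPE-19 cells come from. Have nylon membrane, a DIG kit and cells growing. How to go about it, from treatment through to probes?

I'd map the fragments with short probes spaced along 28S, starting with both ends. First find a dose that gives clear fragmentation, which may be a smear, while controls stay intact: try 0, 0.25, 0.5 and 1 mM freshly diluted peroxide for 4 and 24 hours. Use pyruvate-free medium, since pyruvate consumes peroxide, and fix the density, since confluent ARPE-19 are more resistant. Extract attached and floating cells together with TRIzol.

Run 1 to 2 µg per lane on a 1.2% formaldehyde agarose gel, with an RNA ladder and repeated control and treated pairs, so you can cut the membrane into strips and avoid reprobing. Transfer overnight in 10× SSC to positively charged nylon, UV crosslink, then stain with methylene blue and pencil in the ladder.

Design five or six antisense oligos of 25 to 35 bases, roughly one per kilobase, avoiding the GC-rich expansion segments. Order them DIG-labelled unless your kit labels oligos. Start at 42°C overnight in DIG hybridisation buffer, wash in 2× then 0.5× SSC with 0.1% SDS at that temperature, and detect with anti-DIG. Take short and long exposures, because intact 28S saturates quickly.

A fragment's size and the probes it binds place it on the roughly 5 kb molecule. If you get a few sharp bands, test the culture for mycoplasma by PCR before mapping further. They may be a real peroxide response, but infection can also turn diffuse rRNA fragments into discrete bands. For bands that persist in clean cells, add probes around the likely cuts, then use primer extension if you need exact positions.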